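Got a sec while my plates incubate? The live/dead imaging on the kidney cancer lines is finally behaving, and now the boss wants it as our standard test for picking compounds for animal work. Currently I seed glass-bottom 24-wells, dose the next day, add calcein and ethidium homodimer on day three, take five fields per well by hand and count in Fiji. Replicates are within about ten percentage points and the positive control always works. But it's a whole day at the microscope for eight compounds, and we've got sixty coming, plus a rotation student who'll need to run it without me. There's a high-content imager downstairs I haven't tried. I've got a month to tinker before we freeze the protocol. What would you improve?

I'd move it to 96-well plates on the imager downstairs. Your assay works, so spend most of the month removing the manual steps, and book a session with whoever runs that instrument this week.

Use black, clear-bottom plates and start around 2,000 to 4,000 cells per well, adjusting each line so controls stay below about 80% confluence. Fill the outer wells with PBS. The inner sixty hold six compounds at eight threefold dilutions, plus six vehicle and six positive controls, so sixty compounds take ten plates per line per run. Keep DMSO constant, ideally at 0.1%, and repeat on separate days. Leaving freshly seeded plates at room temperature for 20 to 30 minutes helps the cells settle evenly.

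Add Hoechst, since nuclei are much easier to count than touching calcein-stained cells. Final concentrations of about 1 µg/mL Hoechst, 1 µM calcein and 2 µM ethidium homodimer for 30 minutes are a reasonable start. Add them as a concentrate without washing, so you keep the dead cells, and stagger the plates. If serum makes the calcein background troublesome, Hoechst and ethidium alone will do. Take four fixed fields at 10x and use one saved analysis pipeline.

The biggest scientific gain is to report live cell number as well as percent dead, with an extra plate counted on dosing day. That separates arrest from killing and lets you correct for different growth rates, whereas percent dead alone would discard good cytostatic compounds.

Cells that only arrest as a monolayer can sometimes die in 3D and in tumors, which your positive control wouldn't reveal. That can happen with p53 restoration but may not apply to your lines or compounds, so check once before freezing the protocol. Embed cells in 3:2 Matrigel and medium, dose after 48 hours with vehicle or a few compounds that only arrest, and stain the intact gels 72 hours later, imaging several planes alongside matched monolayers. If killing appears only in the gel, add a 3D follow-up for cytostatic hits.

Use the first two weeks for density and imaging, the third to rerun your eight compounds against the old results and try the gels, and the fourth for the student to run it from your written protocol alone. Aim for a Z-prime above 0.5, and include a reference dose curve in every run. If the imager disappoints, screen with CellTiter-Glo and confirm the best ten with your current method.

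Before anything goes into mice, get solubility, microsomal stability and a small PK study on the shortlist, because potency won't tell you what reaches the tumor.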